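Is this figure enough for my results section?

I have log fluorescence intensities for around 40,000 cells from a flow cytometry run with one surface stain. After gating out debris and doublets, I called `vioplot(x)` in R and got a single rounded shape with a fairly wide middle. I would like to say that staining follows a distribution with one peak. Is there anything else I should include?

Most people would point to the cell count and trust the picture. Yet even at that size, default `vioplot` can smooth away the valley between equal populations some 2.5 within-population standard deviations apart.

Include Hartigan's dip test, `diptest::dip.test(x)`, and replot using `DataVisualizations::MDplot(x)` or ggplot2's `geom_violin`. If p is small, drop the one-peak claim. If nothing appears, say you found no evidence of multimodality, and simulate two-group samples of 40,000 to report which gaps you could have caught. Name your plotting function too, because violin implementations smooth differently.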